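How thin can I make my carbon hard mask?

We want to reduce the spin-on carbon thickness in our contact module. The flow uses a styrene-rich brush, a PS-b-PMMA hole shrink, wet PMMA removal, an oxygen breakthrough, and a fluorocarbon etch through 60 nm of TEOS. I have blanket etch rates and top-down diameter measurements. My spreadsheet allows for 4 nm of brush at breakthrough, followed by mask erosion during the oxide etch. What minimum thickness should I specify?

**Best answer:** Verify that 4 nm entry before thinning anything, because it could be an order of magnitude low. Your brush may render the carbon PS-wetting while the TEOS still favors PMMA. In that combination, PMMA spreads across the floor and its connected PS forms a thick plug under the cylinder. Wet development leaves the plug, and the oxygen that clears it also consumes carbon.

To screen for this, anneal lamellar PS-b-PMMA at 1.25 times its period on each material, with and without brush. Expect plugs if brushed carbon forms islands while brushed TEOS forms holes like bare oxide. Then measure the actual residue by cross-sectional TEM, since diameters cannot reveal it.

Your oxygen time is residue thickness divided by in-hole rate, plus overetch. Treating the carbon as exposed throughout, use:

Minimum carbon = (oxygen time × carbon loss rate in oxygen) + (oxide etch time × carbon loss rate in fluorocarbon) + required remaining mask.

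Blanket rates may overstate etching inside holes. Check that the PS surrounding each opening survives too. Thinner carbon changes template depth and fill, so remeasure the residue at your proposed thickness.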